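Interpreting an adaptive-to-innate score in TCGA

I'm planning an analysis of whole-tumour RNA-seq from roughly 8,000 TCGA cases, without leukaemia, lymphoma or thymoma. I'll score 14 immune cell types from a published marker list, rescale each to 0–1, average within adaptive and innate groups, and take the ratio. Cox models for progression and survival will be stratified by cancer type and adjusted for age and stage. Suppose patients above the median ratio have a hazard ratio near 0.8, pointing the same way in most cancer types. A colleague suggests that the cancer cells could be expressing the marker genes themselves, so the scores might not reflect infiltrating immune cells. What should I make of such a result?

If this result proved misleading despite sound Cox models, the fault would probably lie in the step from transcripts to cell scores, which adjustment for age and stage cannot inspect.

The colleague's suggestion is one such route. Cancer cells do occasionally express individual immune markers. To generate this result, however, they would have to express enough markers to shift averages across several cell types, favour one side of the ratio, and do so in step with prognosis across many unrelated cancers. Core markers such as CD3 and CD19 are strongly lineage-restricted, and the cancers in which malignant cells or resident lymphoid tissue would most obviously supply them have been excluded. Stratification also absorbs baseline prognostic differences between cancer types. Ectopic expression may blur a few scores, but is unlikely to explain the shared direction. Checking that each cell type's markers correlate with one another and fall with DNA-based tumour purity would address the objection cheaply.

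A second route is the ratio itself. Rescaling to 0–1 makes it depend on each score's range, and small denominators can give unstable values. The median split limits the influence of such extremes, and this noise would tend to weaken an association. It does mean that the ratio is a relative index that cannot be read as a cell count, and it may partly track overall lymphocyte infiltration.

The result should be taken as a credible, modest prognostic association: tumours with more adaptive relative to innate immune signal have about 20% lower hazard at the same cancer type, age and stage. Expression by cancer cells is an unlikely explanation. Fitting the adaptive and innate scores as separate terms, with purity, would show whether the balance adds anything beyond infiltration alone. The finding would not establish that shifting that balance improves survival.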